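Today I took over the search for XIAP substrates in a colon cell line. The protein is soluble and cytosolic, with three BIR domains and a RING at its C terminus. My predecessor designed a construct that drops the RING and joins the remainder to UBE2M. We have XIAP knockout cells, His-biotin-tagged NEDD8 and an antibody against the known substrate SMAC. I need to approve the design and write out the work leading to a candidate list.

Removing only the RING would worry me in a multipass membrane ligase such as AMFR. There, a fusion retaining the membrane region can be expressed yet nearly inactive, so short cytosolic fragments belong in the plan from the beginning. XIAP is soluble and has no membrane region to retain. Its BIR domains bind substrates, and the proposed construct keeps them. I will approve the ordinary design without commissioning a truncation panel.

1. I will clone the RING deletion with a flexible linker to UBE2M and verify the plasmid. Removing the RING keeps the fusion from ubiquitinating the proteins I want to collect.
2. I will express it with tagged NEDD8 in the knockout cells. Parallel cultures will receive unfused XIAP as a baseline or unfused UBE2M to reveal labeling that does not depend on XIAP.
3. I will apply the same apoptotic stimulus to every culture, because SMAC must leave the mitochondria to meet XIAP.
4. I will run the routine blots for fusion expression, total NEDD8 conjugates and SMAC modification, and confirm activity before growing large batches.
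5. I will prepare independent replicate cultures, lyse them under denaturing conditions, and purify over nickel and then streptavidin. This favors covalently tagged proteins over their passengers.
6. I will digest the samples for mass spectrometry and rank proteins by reproducible enrichment over both controls. Known partners should appear, and I will not treat list length as a measure of quality.
7. I will follow up the strongest candidates using intact XIAP, with endogenous co-immunoprecipitation, binding of purified proteins, and denaturing ubiquitination assays after raising or lowering XIAP levels. A tagged protein could simply be a binding partner, so these tests are needed before I call it a substrate.

The existing design can go to cloning today.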